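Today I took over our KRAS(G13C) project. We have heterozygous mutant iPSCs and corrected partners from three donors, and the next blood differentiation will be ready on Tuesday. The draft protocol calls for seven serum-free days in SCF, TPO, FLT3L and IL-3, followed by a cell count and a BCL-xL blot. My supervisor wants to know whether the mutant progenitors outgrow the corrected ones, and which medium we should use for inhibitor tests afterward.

The cytokines could decide my answer. I expect mutants to cycle more and die less than corrected cells in SCF plus FLT3L, but to yield fewer cells once IL-3 is included, even on its own. The draft would show me only one side. That expectation rests on thin evidence, and other labs' findings are mixed, so I must check it in our lines.

First, I will sort lineage-negative CD34+CD43+ cells and plate equal numbers. Mutants make progenitors less efficiently, and unsorted inputs would confuse that with later growth.

Second, I will run SCF plus FLT3L with and without IL-3 beside the full cocktail. This comparison gets priority if cells are scarce. Single cytokines and other combinations get the rest.

Third, I will count on day seven using cells = viable events × beads added / bead events. For each medium, I will divide mutant yield by corrected yield and see whether IL-3 takes the ratio below one. There is no established effect size, so I need independent differentiations to estimate ours.

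Fourth, I will measure EdU incorporation and death separately in lean and rich media. Dying cells must stay in my Annexin V/7-AAD and sub-G1 analyses, and these readouts should account for the counts. The blot cannot do that job. Mutants can have more BCL-xL while losing, because I harvest the survivors.

Fifth, I will compare expression after culture and within each donor. Freshly sorted genotypes look almost alike, and donor background dominates clustering. Higher p16 and p21 would fit stress under IL-3 without proving it.

Sixth, I will match the medium to the task. Lean medium should expose the mutant advantage, but its poor viability may make inhibitor tests too noisy. If I screen in rich medium, I will normalize each genotype to its own vehicle wells, since the mutants are already disadvantaged there.

Any claim about other alleles, primary marrow or behavior in vivo will need its own test.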